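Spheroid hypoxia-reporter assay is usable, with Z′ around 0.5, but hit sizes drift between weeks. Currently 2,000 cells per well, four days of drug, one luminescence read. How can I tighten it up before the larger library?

My best bet is that spheroid size varies between weeks, since small changes in diameter alter the hypoxic core considerably. Image the wells before dosing and start at a set diameter, typically 400 to 500 µm, within about 10% each run. Use a single frozen cell bank, a narrow passage range and one serum lot. Keep medium volume identical because its depth affects oxygen supply, and fill edge wells with PBS.

Next, add a measure of viable mass, because over four days anything that slows growth will also reduce hypoxia and light. Endpoint brightfield size is the easiest, while CellTiter-Glo 3D on a duplicate plate catches toxicity better. Also try 24 to 48 hours of drug on formed spheroids, and switch if your known hits hold up.

Express results relative to vehicle and a reference inhibitor on every plate, with a reference dose response in each run. Fix the time from incubator to read, since HIF decays within minutes of reoxygenation and destabilized reporters soon follow. If you lyse, shake thoroughly.

Before scaling up, repeat one plate of about twenty hits on three separate weeks. Drift that tracks starting diameter points to the spheroids, while drift in only certain compounds suggests aging stocks, so use single-use aliquots. If ranks hold but sizes still wander, pick hits by robust z-score within each plate and confirm them together.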